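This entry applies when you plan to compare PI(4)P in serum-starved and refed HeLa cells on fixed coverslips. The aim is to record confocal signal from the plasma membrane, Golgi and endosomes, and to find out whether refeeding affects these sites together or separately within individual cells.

Above all, stain each sample with purified, dye-labelled SNAP-P4C using the complete saponin recipe. This shows all three pools at once. Antibodies need saponin for the plasma membrane and digitonin for the Golgi, which prevents comparison within a cell. Do not substitute steps, since the conditions, as well as the probe, may account for the coverage.

1. Start with cells that do not strongly express a PI(4)P sensor. High expression can eliminate staining, so a blank cell need not lack the lipid.
2. Prewarm 4% paraformaldehyde and 0.2% glutaraldehyde in PBS to 37°C. Add it and allow 20 minutes at room temperature to preserve the cells before they meet detergent.
3. Rinse twice, then leave in 50 mM ammonium chloride in PBS for 20 minutes to quench leftover aldehyde.
4. Set the coverslips on ice and wash with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), so that they are chilled before staining.
5. Keep them on ice for 45–60 minutes in buffer with 500 nM probe, 0.5% saponin to admit it and 5% BSA to limit nonspecific binding.
6. Remove unbound probe with three washes in cold buffer.
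7. Secure the stain with 2% paraformaldehyde in PBS for 10 minutes on ice, then 10 minutes at room temperature. Quench, rinse and mount.
8. When establishing the assay, verify the signals with a Golgi marker and separate inhibitor treatments, each at 100 nM for 30 minutes before fixation. Relative to vehicle, GSK-A1 should weaken the plasma membrane signal and PI4KIIIβ-IN-10 the Golgi signal. For a missing or unresponsive pool, compare live cells weakly expressing GFP-tagged probe, then try altering fixation or detergent.
9. Image the three pools together. Because the probe may detect them unequally, do not rank their lipid content by brightness. Report each compartment's change between starved and refed cells.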